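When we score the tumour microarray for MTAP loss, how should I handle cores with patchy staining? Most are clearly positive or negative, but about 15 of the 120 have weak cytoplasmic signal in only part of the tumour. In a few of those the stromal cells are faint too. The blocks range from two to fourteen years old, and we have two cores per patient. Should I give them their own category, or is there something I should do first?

Sort them by their internal control before creating a category. Stromal, endothelial and immune cells should retain MTAP, so loss is only callable when tumour cytoplasm is negative and the neighbouring normal cells are clearly stained. The few cores with faint stroma are not evaluable, most likely because of fixation or block age.

Where the stroma stains well, weak but definite cytoplasmic signal in tumour cells generally counts as retained, especially if it fades gradually across the core. A sharply bounded, completely negative tumour area with positive stroma running through it suggests real subclonal loss, and that does deserve its own category. Check against the H&E that the stained cells really are tumour, since admixed macrophages can make a negative tumour look patchy.

Next, look at each patient's second core. If one is not evaluable and the other is clear, use the clear one, which may settle many of the 15. For unresolved cases, or two good cores that disagree, stain a freshly cut whole section from the donor block with known retained and deleted controls. Cut sections lose antigenicity in storage, so stain within a week or so. If the stroma is still faint, try another block, ideally a better fixed one.

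For any that remain ambiguous and matter to the analysis, use FISH or a copy number assay, preferably covering MTAP itself. CDKN2A FISH is only supporting evidence, because CDKN2A can be deleted while MTAP is spared. Old blocks may fail these tests too, in which case leave the case as not evaluable.

Write the rules down before looking at outcomes, and have a second reader, ideally a pathologist, score the 15 blind, mixed with some clear cores. I'd report retained, lost, heterogeneous and not evaluable, compare complete loss with retained in the main analysis, and check whether including the heterogeneous cases changes the result. Also plot the calls against block age, as more loss in older blocks would suggest fading is being scored as deletion.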